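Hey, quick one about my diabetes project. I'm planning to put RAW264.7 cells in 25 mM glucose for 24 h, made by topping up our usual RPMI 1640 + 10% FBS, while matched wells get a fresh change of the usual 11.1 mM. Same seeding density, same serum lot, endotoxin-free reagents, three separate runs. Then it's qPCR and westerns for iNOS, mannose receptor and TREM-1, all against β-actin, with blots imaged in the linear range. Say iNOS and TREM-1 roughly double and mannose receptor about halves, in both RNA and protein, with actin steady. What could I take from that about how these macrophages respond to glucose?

Topping up changes osmolarity as well as glucose, and hypertonicity can promote iNOS expression in macrophages. However, you're adding only about 14 mOsm to roughly 290, a 5% rise, with a solute that enters cells. Clear hypertonic activation usually takes several times that, so osmolarity is unlikely to explain twofold changes, although your two arms can't formally separate it.

RAW264.7 cells also consume glucose quickly, so could the controls be starving? At a rough 5 µmol per million cells per day, half a million cells per mL would use only 2–3 mM of the 11.1 available. Depletion should matter only in crowded wells with little medium.

I'd conclude that raising glucose from 11.1 to 25 mM for 24 hours shifts these cells modestly towards a pro-inflammatory, M1-like marker profile at both RNA and protein level. A response to glucose itself is the likeliest explanation, and an arm with 13.9 mM added mannitol would test that if you want to claim specificity. The result wouldn't yet establish altered function or that TREM-1 drives the shift. Report both concentrations explicitly, since your baseline is already above normal fasting glucose.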